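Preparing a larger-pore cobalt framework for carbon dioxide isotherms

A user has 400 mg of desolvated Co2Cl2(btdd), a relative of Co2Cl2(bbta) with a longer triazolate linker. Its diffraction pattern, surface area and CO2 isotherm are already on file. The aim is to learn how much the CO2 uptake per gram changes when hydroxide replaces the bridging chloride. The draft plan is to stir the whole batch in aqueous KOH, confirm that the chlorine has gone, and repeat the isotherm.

Hold back most of the batch and try a weak base on a small portion. In the bbta framework, KOH can yield significant Co(OH)2 along with the desired solid, probably by detaching cobalt from the linker. If that happened here, chlorine would still disappear, but the extra nonporous mass would distort your uptake comparison.

Ammonia limits the exposure. From [OH⁻] ≈ √(Kb × C), with Kb = 1.8 × 10⁻⁵, a 1 M solution provides roughly 4 mM hydroxide and restores it as it reacts. Generous, repeated soaks draw the chloride out.

1. Cover 50 mg of the framework with 50 mL of 1 M aqueous ammonia, and leave it at room temperature for 24 hours.
2. Filter, then carry out two more identical soaks in new solution. Watch for colored filtrate or loss of solid, since ammonia can dissolve metals as ammine complexes.
3. Leave the solid in water for three days, renewing it daily. Extend this if the water still tests basic.
4. Collect the powder and rinse it with methanol.
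5. Activate it under vacuum and move it into nitrogen. The bbta conditions are 160 °C for 12 hours, but confirm that your material tolerates them.
6. Assay chlorine, and add a soak if much remains.
7. Assess purity separately. Compare the new diffraction pattern with the original, especially around 19°, 32.5° and 38° 2θ (Cu Kα), where Co(OH)2 appears. Fluorescence can bury small peaks and amorphous matter gives none, so also compare CHN results with values calculated for Co2(OH)2(btdd).
8. Confirm that porosity survives and an O–H stretch appears in the infrared spectrum.

Even for bbta, the evidence is slim and laboratories do not all agree. These conditions may not transfer to your linker, so commit the remaining powder only after the test portion passes.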